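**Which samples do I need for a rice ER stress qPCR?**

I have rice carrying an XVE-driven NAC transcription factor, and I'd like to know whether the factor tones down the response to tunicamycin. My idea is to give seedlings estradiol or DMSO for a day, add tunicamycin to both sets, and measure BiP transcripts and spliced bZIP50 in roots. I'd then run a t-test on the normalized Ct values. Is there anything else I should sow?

Sow the cultivar you transformed, too. Your t-test would lump together whatever the NAC does and whatever estradiol does. In Arabidopsis seedlings accumulating the metabolite MEcPP, estradiol pretreatment weakens unfolded protein response marker induction even in plants with no XVE construct. That hasn't been established for rice or tunicamycin, but covering it only costs you two more groups.

Give tunicamycin to all four of these in the same run:

- The parent cultivar is pretreated with matched DMSO (A).
- The parent cultivar is pretreated with estradiol (B).
- The NAC line is pretreated with matched DMSO (C).
- The NAC line is pretreated with estradiol (D).

Express each biological replicate as Ct(reference) − Ct(marker) and average by group. The construct's log2 effect is (D − C) − (B − A), assuming estradiol alone shifts both genotypes equally. Test the genotype × estradiol term in a two-way ANOVA and give its confidence interval.

If both genotypes drop alike, you have no evidence that the NAC does anything here. If your line drops clearly further, pursue it, using an empty-vector line to separate the NAC from XVE activation.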